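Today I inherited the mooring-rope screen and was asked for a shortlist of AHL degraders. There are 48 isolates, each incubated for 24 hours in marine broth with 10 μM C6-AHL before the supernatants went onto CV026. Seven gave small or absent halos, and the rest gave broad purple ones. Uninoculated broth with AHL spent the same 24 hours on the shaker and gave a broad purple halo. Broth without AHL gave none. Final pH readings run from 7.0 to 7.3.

I should score these plates as they stand and shortlist the seven. My worry would be a medium that wipes out the CV026 response unaided, as seawater R2A and casamino acids media can. Then every isolate would look active, and I would need to pellet the grown cells and incubate them with AHL in phosphate-buffered saline. Here the uninoculated broth kept its strong halo through the whole incubation, so that transfer is unnecessary. I will take the seven on to the usual heat-killed controls and confirm depletion by mass spectrometry.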